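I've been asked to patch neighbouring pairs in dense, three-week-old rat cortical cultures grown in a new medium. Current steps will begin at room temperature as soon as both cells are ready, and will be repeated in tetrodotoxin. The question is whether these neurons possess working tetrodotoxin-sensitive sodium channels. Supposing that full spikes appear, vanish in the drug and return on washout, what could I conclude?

I would be testing cells that I had only just prodded, when their response to force can masquerade as normal behaviour. Sealing sends a calcium wave through such cultures, leaving responding neighbours more excitable for minutes. For resting threshold or firing rate, I'd wait 10 minutes after the last seal.

But to mislead me, that shift must be able to change the answer, and this question concerns only whether the channels are there. Lowering threshold by a couple of millivolts can't give tetrodotoxin-sensitive spikes to a cell that lacks them. I'll start the steps promptly as planned, and take reversible block as showing that the recorded neurons have working channels.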